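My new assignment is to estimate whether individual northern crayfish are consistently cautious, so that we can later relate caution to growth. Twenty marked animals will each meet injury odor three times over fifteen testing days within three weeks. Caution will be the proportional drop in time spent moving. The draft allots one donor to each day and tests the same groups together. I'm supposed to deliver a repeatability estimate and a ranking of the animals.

Repeatability is among-individual variance divided by the sum of among-individual and within-individual variance. If donors differ, changing them daily could contaminate both terms, and my ranking would partly reflect whose rinse each animal met. I need a common stimulus. Wound rinse keeps its activity for about a month frozen, so three donors can replace fifteen.

I'll chill three, covering both sexes, for ten minutes and kill them by midline splitting. After sectioning both claw palms and three abdominal joints, I'll flush each face with 10 mL of water. The filtered pool goes directly to −20°C as twenty 15 mL portions. Each day I'll dilute one to 150 mL and dose 20 mL per 10 L within about 3.5 hours. I'll also reshuffle the groups.

That dose may saturate responses and hide individual differences. I can pilot dilutions between a hundredfold and a thousandfold, though a graded response there is unconfirmed.

Experience with freezing varies among labs, and fading could resemble habituation. Before estimating anything, I'll check cue against water in previously unexposed animals each week.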